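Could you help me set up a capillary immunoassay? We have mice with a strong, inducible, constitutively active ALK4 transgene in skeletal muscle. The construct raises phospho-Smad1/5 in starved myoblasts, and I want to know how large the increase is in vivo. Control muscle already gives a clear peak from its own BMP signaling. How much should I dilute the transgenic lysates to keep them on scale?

Run a dilution series that includes your usual loading, because the peak may shrink. ALK4 shares the type II receptors ActRIIA and ActRIIB with BMP receptors, and an excess can draw them away. Your peak is the surviving BMP signal plus whatever ALK4 phosphorylates directly, which may be little when its preferred substrates, Smad2/3, are plentiful. Starved myoblasts had almost no signal to lose.

1. Normalize to total Smad1/5 and a loading control, and include BMP receptor knockdown as a reference for loss.
2. Stain sections too, since lysates average local gains and losses.
3. Most importantly, compare control, ALK4, extra type II receptor, and both together. Recovery or overshoot with both, and little effect of the partner alone, supports competition.
4. Deplete Smad2/3 with and without ALK4 to expose direct output, then check that it survives BMP receptor knockdown.

This mechanism is inferred, and extra partner could simply strengthen ALK4. Examine muscle lacking ALK4 before claiming that it normally restrains BMP signaling.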